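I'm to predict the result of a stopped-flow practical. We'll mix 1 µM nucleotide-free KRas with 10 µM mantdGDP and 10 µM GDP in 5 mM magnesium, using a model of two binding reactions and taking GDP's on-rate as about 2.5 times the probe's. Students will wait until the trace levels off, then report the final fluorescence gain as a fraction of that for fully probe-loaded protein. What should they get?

I'm treating the protein as uniform without testing it, and an imposed simplification can leak into whatever is estimated. That is how using one reference pattern per viral lineage misallocates abundance in wastewater samples. Here, 20–30% of the KRas may start unable to bind and convert slowly. If I were extracting a weak competitor's rates, I could mistake that phase for its release.

But can it move the final level? Protein that becomes ready late meets practically the same mixture as protein that binds at once, because both ligands are in large excess. It divides between them in the same ratio, and neither leaves appreciably. Since the students read only the plateau, the delay drops out. I'll keep the simple model, and tell them to expect about 1/(1 + 2.5), or roughly 0.3.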